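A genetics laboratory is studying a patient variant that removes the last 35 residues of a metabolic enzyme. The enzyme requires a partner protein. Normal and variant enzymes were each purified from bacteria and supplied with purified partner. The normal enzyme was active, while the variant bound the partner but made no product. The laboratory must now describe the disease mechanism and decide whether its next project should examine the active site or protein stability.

**Do these data justify a project on defective catalysis?**

They do not yet justify it. The partner may keep newly made enzyme from aggregating. Normal enzyme might recover from its absence with help from the tail, while the variant stays inactive yet able to bind. The patient's cells make both proteins together, which this experiment never tested.

**Which experiment should guide the choice?**

Co-express the variant itself with the partner, and do likewise for normal enzyme and a catalytically dead control. Isolate the complexes by an N-terminal enzyme tag and gel filtration, then quantify both subunits. Compare initial rates per enzyme with those of the mixtures, saturating with partner and checking partner alone. Scale each to normal enzyme prepared identically.

**How would the outcome change the project?**

Rescue would show that catalysis can proceed without the tail, favouring work on assembly and stability. An inactive but soluble, unaggregated complex would favour a catalytic requirement. Rescue would not establish that the variant is harmless. It may be partial, and the phenomenon is sparsely documented, so measure turnover and test the variant in cells.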